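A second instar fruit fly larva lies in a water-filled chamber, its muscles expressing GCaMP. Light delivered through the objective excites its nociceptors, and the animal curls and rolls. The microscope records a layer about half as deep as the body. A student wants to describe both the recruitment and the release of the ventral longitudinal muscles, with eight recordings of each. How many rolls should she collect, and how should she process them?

The usual calculation treats the two views as a coin toss and gives sixteen rolls. It fails because the animal responds to where the stimulus comes from.

Start with geometry. A contraction wave circles the body, so muscles on one side are entering the C-bend while those opposite are leaving it. A half-depth section captures just one group.

Now add behavior. Larvae roll toward nociceptive input, which is probably strongest nearest the lens. The facing muscles are therefore usually contracting, with probability p of a little over 0.8. Obtaining n relaxing views takes, on average, N = n/(1 − p) rolls, or about 6n. She needs around 48. Alternatively, she can activate the downstream Goro command neurons, which yield both views, perhaps by bypassing information about stimulus location.

The processing follows from the same picture.

1. A revolution takes roughly 1.6 seconds, so filming at about 60 frames per second gives nearly a hundred samples.
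2. Either rotation direction can present contracting muscles. She must therefore score direction and phase independently, state counts before exclusions, and analyze each view separately.
3. Movement alone can alter brightness, so activity requires shortening as well as brightening. Tracked ΔF/F in a few identifiable muscles should increase toward the bend.
4. Speeds vary, so she aligns rolls by phase = (t − t0)/T, with t0 marking the centering of a middle segment's ventral midline and T the interval to its next centering.
5. Recruitment occurs on entry, so only contracting views supply onsets. Disappearance into the crowded bend supplies no endpoint, and an unlit muscle is merely undetected in that phase.

A circling wave also predicts nearly synchronous homologues across segments, ventral-to-dorsal progression on one flank with the reverse on the other, and mirrored patterns for opposite directions.

The light gradient is a hypothesis, and p is known only roughly from one preparation. She should estimate it afresh, especially with Goro activation or uniform lighting.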